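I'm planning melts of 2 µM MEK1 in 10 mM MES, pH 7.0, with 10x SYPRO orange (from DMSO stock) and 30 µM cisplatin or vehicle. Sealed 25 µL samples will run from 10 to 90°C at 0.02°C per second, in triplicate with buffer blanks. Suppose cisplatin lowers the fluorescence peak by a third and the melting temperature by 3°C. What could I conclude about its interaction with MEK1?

SYPRO orange brightens as unfolding exposes hydrophobic regions, so the transition's position reports stability, while its height also depends on aggregation and how much dye binds.

Could cisplatin be acting on the dye instead? It absorbs essentially no light at the dye's wavelengths, and 30 µM is far too dilute for appreciable collisional quenching. It would need to bind the dye tightly, but platinum strongly prefers ligands such as the cysteine, methionine and histidine side chains on MEK1. Besides, dimming the dye by a constant fraction would shrink the curve without moving its midpoint. That makes a dye effect a poor explanation for your result.

A 3°C shift is well beyond the usual replicate scatter of a few tenths of a degree. The smaller peak fits altered unfolding or aggregation, though it does not measure the fraction of protein bound.

You could reasonably conclude that cisplatin interacts with MEK1 and destabilises it under these conditions, plausibly through platinum adducts, with the site, affinity and effect on kinase activity still open.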